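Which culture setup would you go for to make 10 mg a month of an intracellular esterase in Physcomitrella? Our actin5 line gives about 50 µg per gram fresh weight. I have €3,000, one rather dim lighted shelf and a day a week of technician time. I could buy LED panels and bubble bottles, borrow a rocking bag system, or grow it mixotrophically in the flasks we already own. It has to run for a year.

I'd buy the LED panels and bubble bottles. At 50 µg per gram, 10 mg means 200 g of moss before losses, so aim for 400 g a month if you need it purified. Assuming 5 to 10 g fresh weight per litre from a two-week batch, that means harvesting 10 to 20 L weekly. Confirm this with two bottles before buying the rest, blotting the tissue as you did for your yield figure.

Plan on eight 5 L autoclavable bottles in two staggered sets. Use sugar-free BCDAT at 23 to 25 °C, with about 0.3 vvm of humidified air through 0.2 µm filters. Light them from the side at around 100 µmol/m²/s for 16 hours a day, with a fan to remove heat. Allow roughly €400 for lights, €1,000 for bottles and fittings and €300 for pumps and filters, leaving the rest for consumables and resin. Check that the bottles fit your autoclave.

Each week, the technician harvests one set, blends about a fifth of the tissue to inoculate fresh bottles and freezes the remainder. That should take half a day, leaving time for one pooled purification a month. Test early that the esterase survives freezing, using wild-type moss as a blank for native activity.

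Mixotrophic flasks are the cheapest option, but in an actin5 line 1% glucose or sucrose can cost most of the product over two to three weeks, and may add little growth. Your esterase or a lower dose may behave differently, but you'd need to check against sugar-free flasks through to harvest, since the first week can look fine. Handling dozens would also swallow your technician's day, and sugar makes contamination more costly. The rocking bag is good for a short campaign, but it still needs lighting, a year's bags could exhaust the budget, and the owner may want it back.

If the bottles fall short, try about 2% CO2 in the air supply, if available, before adding volume. Also test 10 µM of the auxin NAA from about day 3. It can boost actin5 expression but reduce growth, so judge by total activity per bottle. Keep stock plates somewhere separate, track activity per gram at every harvest, and restart from stock every three months so that declining expression doesn't catch you out.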